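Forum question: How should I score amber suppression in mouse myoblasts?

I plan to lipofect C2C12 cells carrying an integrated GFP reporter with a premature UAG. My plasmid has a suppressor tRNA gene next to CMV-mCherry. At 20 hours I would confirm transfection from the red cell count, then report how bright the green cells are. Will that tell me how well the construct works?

Best answer: Both readings can mislead. In lipofected A549 cells, a neighboring CMV marker sharply reduces how many cells show readthrough, although marker counts and responder brightness look normal at 20 hours. Whether myoblasts behave likewise isn't established, so check yours.

Transfect the same plasmid without the CMV-mCherry cassette in parallel, matching plasmid copies and equalizing total DNA with promoterless filler. Compare the percentage of all live cells that turn green. If your construct falls short, try mCherry on a separate plasmid, and adopt that arrangement if the green percentage recovers.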